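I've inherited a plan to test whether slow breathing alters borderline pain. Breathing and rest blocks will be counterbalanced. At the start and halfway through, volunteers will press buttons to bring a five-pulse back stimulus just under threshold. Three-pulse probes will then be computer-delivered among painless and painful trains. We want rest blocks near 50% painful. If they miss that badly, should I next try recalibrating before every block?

Order effects would be most people's first thought, but counterbalancing keeps them from favouring either condition. I'm more struck that we would be repeating a measurement made under different circumstances from its use. Repetition can follow drift, but it can't cancel an error present every time. Being in charge of a predictable stimulus probably dulls it, and painful neighbours may sensitize people to later ones, though neither explanation is proven.

Every return to the buttons would restore those forgiving circumstances. I'd expect rest blocks to stay too painful, and probes sitting above threshold could hide a modest benefit from our binary measure.

Extra self-calibration alone is therefore the wrong fix. The overshoot can exceed the combined allowance of a subthreshold setting and three pulses instead of five, leaving around three quarters painful. Ratings may even increase as people turn the current up.

If the rate is high, I'll lower the target to −10 on the −50 to +50 scale, or use two pulses. Both are unproven, so I'll repilot with the complete trial mix, checking for about half painful and a strong train that still hurts. I'll keep recalibration for drift, watching whether current and ratings rise together.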